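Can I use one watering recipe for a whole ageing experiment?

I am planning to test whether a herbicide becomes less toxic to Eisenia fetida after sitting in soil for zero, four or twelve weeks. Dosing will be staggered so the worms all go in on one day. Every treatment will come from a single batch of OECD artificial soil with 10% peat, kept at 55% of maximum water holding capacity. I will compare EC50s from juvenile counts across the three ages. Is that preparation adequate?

Best answer: Yes, one recipe will do, and 55% is a good choice.

The time to question a percentage of holding capacity is when the soils themselves differ. Their pores differ too, so the same percentage leaves water held at different suctions. A fine field soil at 60% can have an estimated suction tens of times that of artificial soil. For that sort of comparison you would measure retention curves and bring everything to pF 1.6 (−40 hPa), which can take roughly 65–80% of capacity in natural soils.

You have a single batch of artificial soil with 10% peat. It reaches about pF 1.6 at the 55% you have chosen, so the extra measurements would just lead you back to your own recipe. Here is how I would proceed.

1. Measure the batch's maximum holding capacity and present water content, both per gram of dry soil.
2. Calculate total water as 0.55 × capacity × dry soil mass. Subtract the water already there and the water arriving with the herbicide, and add the remainder.
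3. Prepare untreated controls for each ageing period, so that each dose series has controls stored for the same time.
4. Record each container's weight. Check water content in worm-free vessels after two days, and replace evaporation during both storage and exposure, staying within 10% of the target value.
5. Assign worms from one batch at random, feed all vessels alike, and allow for the added food and worms when you weigh.
6. Remove the adults on day 28 and count juveniles on day 56. Confirm that the controls meet the usual validity criteria, then estimate an EC50 and confidence interval for each age.

There is no need for a tensiometer or a separate moisture trial here. Make up the batch at 55% and start with your twelve-week treatment.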